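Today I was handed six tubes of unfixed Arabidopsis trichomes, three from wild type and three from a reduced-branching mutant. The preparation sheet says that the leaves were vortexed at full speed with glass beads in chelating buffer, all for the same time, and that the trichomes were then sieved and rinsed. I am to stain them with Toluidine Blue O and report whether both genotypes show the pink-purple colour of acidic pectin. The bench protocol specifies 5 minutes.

How quickly isolated trichomes take up this dye depends on how they were detached. Gently stirred ones mostly stay pale at 5 minutes and need about an hour, probably because intact cells are less permeable, so an early reading can falsely suggest missing pectin. My six samples were all vortexed, and vortexed trichomes colour within minutes. The bench protocol therefore suits them. I will mix 20 µL of each suspension with 20 µL of 0.02% dye, wait 5 minutes, and score the colours by brightfield as a fraction of all trichomes examined.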